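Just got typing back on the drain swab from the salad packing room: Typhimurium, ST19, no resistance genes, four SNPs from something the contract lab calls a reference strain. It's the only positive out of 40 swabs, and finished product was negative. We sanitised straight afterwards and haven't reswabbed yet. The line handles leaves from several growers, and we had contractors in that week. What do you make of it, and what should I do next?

Treat the drain as positive for now. The common controls ATCC 14028 and LT2 are both susceptible ST19 Typhimurium, so contamination with the contract lab's control is possible. However, descendants of 14028 also occur in produce, livestock and rivers, and can match lab stocks exactly. If that is your match, four SNPs fits either origin.

Ask the lab today which strain it matched, whether they keep it or merely use it for sequence comparison, and whether it was handled alongside your swab. Request their blank results, any matching positives from other clients, and a whole-genome comparison with their own stock. Engineered markers indicate lab origin and newly acquired natural plasmids or prophages favour an outside source, though usually there are neither. Have them keep the isolate and any enrichment broth.

On site, I would do the following:

- Swab the drain, nearby floor, wheels and line now, using neutralising sponges and a different accredited lab. Repeat during production for at least three consecutive days, then weekly for a month.
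- Record which growers' lots ran and where the contractors worked, particularly on drains.
- Hold affected product still on site while you assess whether splash could have reached it. One drain positive alone wouldn't normally justify a recall.

A match to their stock plus a handling link makes lab error likely, so ask for a written finding. If no lab that handled the swab keeps the strain, lab error is unlikely. Negative reswabs alone won't prove it, since you've sanitised. If Salmonella returns, stop the line, strip and clean the area, sequence the isolate and trace incoming leaves and the contractors' work.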